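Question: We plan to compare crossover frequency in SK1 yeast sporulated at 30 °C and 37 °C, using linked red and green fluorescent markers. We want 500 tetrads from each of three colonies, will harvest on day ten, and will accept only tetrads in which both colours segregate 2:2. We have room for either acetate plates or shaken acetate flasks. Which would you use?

Best answer: Most people would warn that lost fluorescence mimics recombination, but your 2:2 rule deals with that. I'd look instead at how close your treatment comes to stopping the process that supplies your data. A tolerance limit is measured under a particular procedure, and it need not hold under another. Your 37 °C arm is in that territory, so a nearly empty slide could persuade you that heat abolishes meiosis when these cells are capable of it.

SK1's temperature ceiling for sporulation is higher with the plate procedure, for reasons nobody has established. At 37 °C, expect roughly nine cells in ten to form asci on plates, and fewer than one in ten in flasks.

So use plates, including for the 30 °C control. Grow each colony overnight in 5 mL YPD at 30 °C, pellet gently, resuspend in 450 µL water and spread 150 µL per plate. Keep your ten days. The yield above includes incomplete asci, so count the four-spored ones separately, and divide 500 by their fraction of all cells to estimate how many cells to screen.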